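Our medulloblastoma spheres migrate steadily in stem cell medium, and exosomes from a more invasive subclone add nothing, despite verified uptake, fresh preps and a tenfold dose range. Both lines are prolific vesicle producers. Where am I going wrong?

Your technique may be fine. Most likely, the response is already saturated, so try suppressing the spheres' own exosomes and adding yours back. I'd consider these explanations, in order:

1. The recipients' own vesicles mask yours. Prolific producers may already be saturated, even across a tenfold dose range. Wash before dosing, use one sphere per well in a generous volume, and replace medium and exosomes daily. Since secretion continues, titrate the exosome biogenesis inhibitor GW4869 around 10 to 20 µM, confirming that viability holds and release per cell falls. Expect partial suppression.

2. The growth factors leave no headroom. EGF, FGF and insulin stimulate many of the same pathways as exosomes. Wash the spheres, rest them overnight in a tenth of the usual EGF and FGF, or none, and assay in that medium.

3. The assay misses the phenotype. An invasive subclone may excel at getting through matrix without moving faster. If you measure surface spreading, pretreat for 48 to 72 hours and embed in Matrigel or collagen.

4. Exosomes don't transfer the trait. Uptake doesn't prove cargo delivery, and the difference may be intrinsic or depend on soluble factors.

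Saturation isn't certain, so to test the first two, cross full and reduced growth factors with continuous GW4869 or matched DMSO, each with plain liposomes or your middle dose from untreated donors on the same dosing schedule. Use eight to ten size-matched spheres per condition, and measure outgrowth relative to starting size at 12 hours, then daily for up to a week, checking viability and cell number. An effect only in reduced factors indicates a ceiling. Full medium should clearly outpace reduced medium, or you haven't yet shown room for an increase. An effect only under GW4869 means your exosomes support migration when the spheres' supply is low, so add back their own too to test specificity. Slowing without rescue could be off-target, which RAB27A knockdown helps check.

If it's still flat, compare the subclone's whole conditioned medium with its EV-depleted counterpart. Activity surviving depletion points to soluble factors. If neither works and invasion is also unchanged across three preps, you have a credible negative, and I'd turn to intrinsic differences between the lines.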